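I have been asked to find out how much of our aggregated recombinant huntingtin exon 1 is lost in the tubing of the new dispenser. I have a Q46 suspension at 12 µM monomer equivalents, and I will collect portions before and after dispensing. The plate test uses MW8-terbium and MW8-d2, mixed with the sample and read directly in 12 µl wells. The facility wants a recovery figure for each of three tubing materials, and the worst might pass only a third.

My instinct is to dilute to 10 nM so that I don't swamp the antibodies. But MW8/MW8 TR-FRET only starts to see these aggregates at roughly 40 nM and covers about two log units. Both the before and after samples would probably look like buffer, and I would be dividing noise by noise.

I should work backward from the worst tubing. A third of 600 nM is 200 nM, about five times the expected limit, so 600 nM in the well will do. I'll dilute each portion tenfold in buffer with albumin and Tween-20 and combine 6 µl with 6 µl of antibody mix. The recipe calls for 1 ng of donor and 10 ng of acceptor per 6 µl of well volume, so I need 2 ng and 20 ng. After an hour at room temperature, I'll read at 665 and 615 nm.

That limit rests on little evidence, so I'll first titrate twofold from 3 µM to about 20 nM and confirm that 200–600 nM responds proportionally. If dilution raises the signal, I'll suspect antigen excess.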